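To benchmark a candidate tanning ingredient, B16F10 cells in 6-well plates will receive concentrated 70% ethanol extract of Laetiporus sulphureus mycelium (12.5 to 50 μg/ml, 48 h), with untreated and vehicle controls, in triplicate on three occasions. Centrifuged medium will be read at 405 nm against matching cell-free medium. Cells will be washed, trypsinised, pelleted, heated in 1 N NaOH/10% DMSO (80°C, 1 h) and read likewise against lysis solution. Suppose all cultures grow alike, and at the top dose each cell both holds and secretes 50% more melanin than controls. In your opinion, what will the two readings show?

I need to ask what absorbance at 405 nm relies on. The assay was built around pigmented melanoma cells, often treated with colourless stimulants. It assumes that melanin dissolves in hot alkali, that cell numbers are comparable and that little else differs in colour. B16F10 cells suit it well, but Laetiporus makes yellow-orange pigments, so the extract deserves a look.

In the medium, matching cell-free blanks containing the same extract dose subtract that colour. In the pellet, extract pigment would have to survive washing and hot alkali in amounts rivalling the extra melanin. At 50 µg/ml, a well contains only about 100 µg of crude extract, of which a small part is pigment and a smaller part stays with the cells. I would expect little contribution.

Could toxicity create the increase, by stressing cells or spilling their pigment? That would require appreciable damage, yet the cultures grow alike. Leakage would also just move melanin from cells to medium, whereas here each cell both holds and secretes more. It does not explain this case.

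The remaining question is the medium's background. If phenol red is present, acidification by the cells raises its absorbance at 405 nm relative to a cell-free blank. Equally grown cultures should share that offset, so it could shrink the percentage increase, particularly if secretion is low, without reversing it. Phenol red-free medium avoids this. Ordinary low-speed clearing should leave a similar fraction of the released melanin in each supernatant.

I expect both readings to rise at the top dose. The dissolved pellet should read about 1.5 times the vehicle control, and the medium should also approach 1.5 times, or somewhat less if background remains. Untreated and vehicle wells should be similar, and the two increases would correctly reflect greater melanin production.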